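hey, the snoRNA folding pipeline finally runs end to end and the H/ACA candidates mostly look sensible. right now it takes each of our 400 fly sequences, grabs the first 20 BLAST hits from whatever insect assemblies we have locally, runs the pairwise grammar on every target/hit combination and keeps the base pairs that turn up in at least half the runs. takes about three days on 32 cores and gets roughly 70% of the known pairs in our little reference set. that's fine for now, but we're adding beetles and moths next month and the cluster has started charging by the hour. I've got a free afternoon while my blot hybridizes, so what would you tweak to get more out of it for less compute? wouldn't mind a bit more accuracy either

I'd spend the afternoon replacing the first 20 hits with about five well-chosen partners. The top hits are probably near-identical Drosophila copies, so you're paying for much the same vote repeatedly. They may also vote in false pairs, because a grammar trained on diverged homologs can read conservation itself as evidence of pairing. Keep hits at roughly 65 to 85% identity, extend them to full length, take one per species and cluster at 90 to 95% to remove duplicates. If a target has only identical hits, fold it alone. That should bring three days down to about 18 hours, and may help accuracy too.

If you saved the individual runs, you can test this almost free by redoing the vote on your reference set with three, five and eight partners. Track precision as well as recovery, since your 70% says nothing about extra pairs. If the grammar reports pair probabilities, average those and tune the cutoff, since voting discards confidence.

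For more speed, band the alignment if your program allows it, starting around 15 nt either side of a sequence alignment. Also try LocARNA, or MAFFT followed by RNAalifold, once per family. If either matches your accuracy, save the grammar for doubtful cases.

Beetles and moths will mostly need partners from their own orders. Use blastn with word size 7, or Infernal when that finds too little. Force the H and ACA boxes unpaired if you can, and cache results by sequence pair so new assemblies only cost you the new comparisons.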